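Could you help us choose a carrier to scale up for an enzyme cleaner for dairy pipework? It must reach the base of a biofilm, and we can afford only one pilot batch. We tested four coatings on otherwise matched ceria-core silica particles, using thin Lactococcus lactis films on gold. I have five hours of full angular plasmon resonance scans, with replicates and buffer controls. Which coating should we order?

Choose the coating with the strongest, fastest sustained rise in reflectivity at the dip minimum. Particles near the gold make the dip shallower, whereas film loosening can lower the angle for around eight hours regardless of penetration. Your five-hour angle shifts could therefore select the wrong carrier.

Fit each unrescaled dip for its minimum R, calculate ΔR = R(t) − R(injection), and subtract the buffer control's change. Trust only differences exceeding replicate variation. Before ordering, confirm depth by confocal imaging, since restructuring also raises R and this readout has had little validation across species.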